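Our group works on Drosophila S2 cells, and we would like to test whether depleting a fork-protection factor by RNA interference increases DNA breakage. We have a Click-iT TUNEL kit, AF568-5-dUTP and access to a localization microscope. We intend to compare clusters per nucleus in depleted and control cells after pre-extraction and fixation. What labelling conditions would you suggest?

Choose them by their response to known damage. In fixed human cells, TUNEL signals reportedly become fewer with shorter reactions or more natural dNTPs, without proof that real breaks are being lost. Fly cells may behave differently, so test them, and avoid ranking reactions by total count, which could reward background.

Borrow the working human-cell recipe as your first condition. Use 94 µL kit buffer and 4 µL TdT, with AF568-5-dUTP at 50 µM and combined dNTPs at 10 µM, for 12 humid hours at 37 °C. Make the second condition a one-hour incubation, and the third an overnight one with 100 µM dNTPs.

Apply all three to irradiated and untreated S2 cells, and leave TdT out of a control for each incubation length. With one set of thresholds, calculate irradiated minus untreated clusters per nucleus. Among conditions with little enzyme-free signal, keep the one with the greatest difference, favouring the shorter if they are level.

Then label depleted and control cells side by side in that condition, and report the change relative to control.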